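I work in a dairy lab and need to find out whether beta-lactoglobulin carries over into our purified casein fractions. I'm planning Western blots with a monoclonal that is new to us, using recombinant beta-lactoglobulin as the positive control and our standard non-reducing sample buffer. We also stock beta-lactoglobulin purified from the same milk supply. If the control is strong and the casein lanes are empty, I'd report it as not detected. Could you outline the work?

Before you interpret an empty lane, check that this antibody detects the milk-derived protein in your buffer. A strong recombinant band demonstrates working reagents and leaves that question open.

The warning comes from peanut work. Monoclonal 1C4 picks up recombinant Ara h 2 on a non-reducing blot, yet natural Ara h 2 purified from roasted peanuts is invisible to it until reduced. That doesn't establish the same behavior for your antibody or for milk, and some antibodies lose their epitope on reduction. Settle your own conditions as follows.

1. Divide some of your milk-derived beta-lactoglobulin into two equal aliquots. Using the natural protein is the most important part, because that is the form you are looking for.
2. Put one aliquot in SDS sample buffer with DTT and the other in the same buffer without it. A suitable 4× reducing recipe is 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue.
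3. Heat the two alike, then load equal amounts on one gel. Keep the lanes apart so that DTT doesn't spread between them, and add a ladder and your recombinant.
4. Transfer the gel, then probe and develop all the lanes together.
5. Compare the natural lanes. If only the DTT lane has a band, your standard buffer gives a false negative, and the casein fractions must be reduced. If the lane without DTT has a clear band, you can keep your standard buffer. If neither has one, sort out detection before testing any fractions.
6. Blot the casein fractions under the condition that works, with the milk-derived protein alongside as a control.

Skipping this one gel risks clearing fractions that contain the protein. Report "not detected" when a casein lane is empty and the natural control, prepared the same way, is visible on that membrane.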